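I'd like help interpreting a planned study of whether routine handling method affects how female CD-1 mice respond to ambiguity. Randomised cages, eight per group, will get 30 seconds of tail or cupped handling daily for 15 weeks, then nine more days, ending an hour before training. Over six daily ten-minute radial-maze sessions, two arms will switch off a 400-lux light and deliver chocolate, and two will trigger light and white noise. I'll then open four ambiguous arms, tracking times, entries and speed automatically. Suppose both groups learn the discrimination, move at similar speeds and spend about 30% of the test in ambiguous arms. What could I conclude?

Let's start with what the tracker records, which is where a mouse spends its time. That reflects expected reward or punishment, but also activity and curiosity. Similar speeds and successful discrimination make it unlikely that sluggishness or failed learning is hiding a handling effect. At 30%, we also have room to see movement in either direction.

Now suppose the mice attached no expectation to the new arms. They could still explore them for 30% of the test, so that figure alone shows neither optimism nor pessimism. Novelty could dilute a modest difference in expectation, which limits what we can say about mood, although the behavioural comparison remains valid.

Pooling might also hide a preference for arms near the rewarded pair over those near the aversive pair. Identical totals would require offsetting shifts, which we have no particular reason to expect, and our tracking data can show them directly.

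We can conclude that prolonged tail versus cupped handling made no detectable difference to ambiguous-arm exploration in these female CD-1 mice. We should report the difference with its cage-level confidence interval to show how large an effect remains possible. This would not establish that the methods are equivalent for anxiety or welfare.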